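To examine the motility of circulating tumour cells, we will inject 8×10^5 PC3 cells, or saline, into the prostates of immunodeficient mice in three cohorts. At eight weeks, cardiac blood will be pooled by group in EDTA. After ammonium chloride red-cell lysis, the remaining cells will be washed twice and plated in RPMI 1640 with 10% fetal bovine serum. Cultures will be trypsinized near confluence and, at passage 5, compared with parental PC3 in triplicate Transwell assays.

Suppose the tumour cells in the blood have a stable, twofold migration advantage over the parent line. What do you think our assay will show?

Your assay should show roughly twice as many migrated cells from the blood-derived cultures as from parental PC3, with some scatter among wells and cohorts.

Mouse leukocytes do survive ammonium chloride lysis and will greatly outnumber tumour cells at plating, but to distort the comparison they would have to remain a substantial fraction at passage 5. Neutrophils die within a day or two, and any lymphocytes are nonadherent and leave with medium changes. Monocytes may attach, but they divide little without added growth factors and tend to stay behind during trypsinization. PC3 cells, meanwhile, double roughly every day or day and a half in this medium. Growth from a few founders to near confluence, followed by repeated splits, will leave essentially pure tumour cells. Blood from the saline group should yield no culture that can be passaged.

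Because the migration advantage is stable, it will persist through those weeks of expansion. Triplicate wells from each of three independent cohorts should ordinarily be enough to reveal a twofold difference.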